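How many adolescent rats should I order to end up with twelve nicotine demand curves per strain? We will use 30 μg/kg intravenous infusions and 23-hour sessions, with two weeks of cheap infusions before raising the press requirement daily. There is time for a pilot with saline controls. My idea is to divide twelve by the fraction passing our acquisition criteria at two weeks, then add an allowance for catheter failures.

That fraction budgets for early discriminators only. Some adolescent rats take plenty of nicotine without a reliable lever preference, then discriminate during escalation. Discarding them loses usable curves, and because counting them narrows a strain gap in acquisition, don't assume one allowance suits both strains.

Before the pilot, choose a substantial-intake cutoff and a late scoring window. The saline limit is a starting cutoff to adjust. Score the latest three consecutive training sessions, requiring an average active-to-inactive ratio of at least 2:1 and mean infusions above the upper 95% confidence limit of the saline mean. Advance passers plus high-intake rats missing only the ratio, and keep the latter's curves if they reach 2:1.

For each strain, calculate:

Rats needed = 12 / (fraction keeping working catheters × fraction of those qualifying early or late).

Round up and add your saline controls.

The combined fraction isn't necessarily the truer acquisition rate, as second chances can only raise it, so report both counts and every rat's intake. For purchasing, use the combined fraction and apply the same advancement rule in the main experiment.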